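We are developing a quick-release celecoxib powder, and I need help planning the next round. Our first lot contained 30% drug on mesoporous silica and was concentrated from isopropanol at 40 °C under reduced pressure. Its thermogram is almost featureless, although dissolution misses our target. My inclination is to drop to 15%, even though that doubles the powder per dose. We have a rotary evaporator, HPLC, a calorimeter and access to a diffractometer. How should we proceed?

Hold on to 30% until you have tried hotter evaporation. Cool solvent probably reaches saturation early, letting some drug crystallize before adsorption, and a quiet thermogram does not exclude this. Temperature can have more influence than solvent choice. That understanding comes from fenofibrate on one silica, with an inferred mechanism, so test it for celecoxib as follows.

1. Pick a solvent that dissolves the drug well, such as ethyl acetate, and confirm by HPLC that the drug survives boiling in it. If it degrades, choose a lower-boiling solvent or the highest temperature it tolerates.
2. Prepare two flasks, each with 1.2 g of drug dissolved in 50 mL, and add 2.8 g of silica to each.
3. Evaporate the first at atmospheric pressure, vented and turning at about 50 rpm, at the solvent's boiling point, which is 77 °C for ethyl acetate. This is the decisive step. Leave the pump off until all visible liquid is gone, because vacuum lowers the boiling temperature however hot the bath is.
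4. Evaporate the second at 40 °C under vacuum as your reference.
5. Dry both below 10 mbar for 30 minutes and measure residual solvent. No best drying temperature is known, so use the same one for both.
6. Measure non-sink dissolution at matching times over two hours, watching for a late fall that signals precipitation.
7. Calculate f2 = 50 log10[100/√(1 + D)], where D is the mean squared difference in percent released across the time points. A value below 50 means the profiles differ, and the curves tell you which is faster.
8. Use both diffraction and calorimetry on fresh powder and on powder stored in closed vials, for example for eight weeks at 40 °C and 75% humidity.

Adopt the hot process if it releases faster and stays stable. Reduce the loading only if the better powder still misses your target or recrystallizes.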